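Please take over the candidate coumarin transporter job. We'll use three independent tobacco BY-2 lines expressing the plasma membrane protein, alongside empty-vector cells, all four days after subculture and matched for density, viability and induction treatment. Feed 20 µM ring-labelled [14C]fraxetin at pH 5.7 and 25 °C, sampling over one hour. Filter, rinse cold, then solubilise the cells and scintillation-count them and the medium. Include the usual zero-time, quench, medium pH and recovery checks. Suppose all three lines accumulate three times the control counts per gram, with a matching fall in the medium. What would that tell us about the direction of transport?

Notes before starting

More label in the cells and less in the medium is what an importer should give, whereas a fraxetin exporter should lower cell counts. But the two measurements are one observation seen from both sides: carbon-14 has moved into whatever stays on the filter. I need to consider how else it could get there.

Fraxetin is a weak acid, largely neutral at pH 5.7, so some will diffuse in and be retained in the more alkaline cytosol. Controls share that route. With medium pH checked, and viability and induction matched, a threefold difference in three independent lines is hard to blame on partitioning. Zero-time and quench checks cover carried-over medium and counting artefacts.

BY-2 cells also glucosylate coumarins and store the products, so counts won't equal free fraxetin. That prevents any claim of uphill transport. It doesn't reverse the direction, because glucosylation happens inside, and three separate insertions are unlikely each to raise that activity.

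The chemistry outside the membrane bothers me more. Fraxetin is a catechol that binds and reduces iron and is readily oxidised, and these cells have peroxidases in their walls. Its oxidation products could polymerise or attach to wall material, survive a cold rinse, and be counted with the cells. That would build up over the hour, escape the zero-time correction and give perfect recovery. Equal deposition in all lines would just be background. The empty-vector cells share the same age, density and treatment, so they supply that background, and nothing here suggests it would rise so sharply in all three expressing lines.

Is there any pool I would fail to count, so that an exporter could pass for an importer? There would be if I assayed only free fraxetin inside the cells, since a rise in the parent could conceal a larger fall in stored glucosides. But solubilising the cells and counting ring carbon captures parent and conjugates together. The medium is counted on the same basis, and recovery is checked. Export of either form should therefore shift the total towards the medium, the opposite of the supposed result.

I'll go ahead with the assay and its usual checks. Threefold cell counts with a matching loss from the medium would support the protein promoting net fraxetin import, though they wouldn't identify the transport mechanism.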